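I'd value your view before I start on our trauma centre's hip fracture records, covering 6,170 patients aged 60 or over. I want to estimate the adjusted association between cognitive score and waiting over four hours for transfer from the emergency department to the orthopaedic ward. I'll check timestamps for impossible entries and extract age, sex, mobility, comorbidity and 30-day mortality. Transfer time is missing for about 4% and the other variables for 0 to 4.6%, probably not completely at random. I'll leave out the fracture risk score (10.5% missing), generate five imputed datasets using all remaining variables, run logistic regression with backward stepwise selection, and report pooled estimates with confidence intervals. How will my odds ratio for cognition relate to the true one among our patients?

The detail that catches my eye is that the gaps probably aren't completely random. Confused or very unwell patients may be the ones without a cognitive score, so could imputing their values manufacture or distort a link with delay?

For that to matter, a fair share of the data would have to be imputed, or the missing patients would have to differ drastically in ways your other variables can't predict. You're missing roughly 250 transfer times and at most about 280 values of anything else, out of 6,170. Even with no overlap, over 90% of patients have both cognition and transfer time recorded, so they will dominate the estimate. Imputation also only needs missingness to be largely explained by what you observed, and age, mobility, comorbidity and mortality capture much of the relevant frailty. Because transfer time is in the imputation model, its relationship with cognition carries into the filled values instead of being diluted. Any remaining bias should be small, and five datasets are adequate for so little missing information.

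I'd expect your pooled odds ratio to be close to the true adjusted association among your patients, with a confidence interval only slightly wider than complete records would give. Go ahead, keeping cognition in the model throughout selection since it is your question, and using mortality for imputation but not adjustment since it comes after transfer.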